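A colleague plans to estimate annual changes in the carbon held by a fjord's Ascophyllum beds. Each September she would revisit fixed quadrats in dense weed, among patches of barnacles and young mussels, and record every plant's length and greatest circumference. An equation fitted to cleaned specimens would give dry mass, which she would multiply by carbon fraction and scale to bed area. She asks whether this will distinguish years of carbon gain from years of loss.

The field measurement needs changing before the carbon arithmetic can be trusted. Experience on the shore suggests that mussels increase greatest circumference, by an amount nobody has pinned down. If mass follows girth squared, a reading 10% too large yields 21% too much carbon. Mussels arriving and disappearing could therefore look like carbon gained and released. Separating badly fouled shoots also risks breaking off some of the stock being counted.

A workable alternative is to pair length with circumference around all shoots 2–3 cm above the holdfast. This disturbs plants little, though how much error it removes is not known. She should measure plants outside the quadrats, harvest, clean, dry and weigh them, and regress log mass on log(length × basal circumference). Predictions are then back-transformed with a bias correction, summed and divided by quadrat area before conversion to carbon.

Her calibration will have roughly double the log-scale scatter, which belongs in the carbon uncertainty. I recommend accepting that cost, taking basal readings every September from the first, and adding greatest circumference only while shoots separate intact.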